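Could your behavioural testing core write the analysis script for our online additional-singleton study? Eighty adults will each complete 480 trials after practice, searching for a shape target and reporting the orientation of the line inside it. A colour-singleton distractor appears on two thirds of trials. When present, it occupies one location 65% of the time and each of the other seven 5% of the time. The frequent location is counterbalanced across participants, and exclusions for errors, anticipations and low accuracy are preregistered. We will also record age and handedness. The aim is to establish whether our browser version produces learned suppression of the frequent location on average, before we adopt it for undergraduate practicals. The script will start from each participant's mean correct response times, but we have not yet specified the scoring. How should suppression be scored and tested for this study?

Each participant will give us about 208 trials with the distractor at the frequent location, 112 with it elsewhere and 160 without it. The natural score is mean response time for rare locations minus that for the frequent location. Subtracting the distractor-absent mean from each would change nothing, because it cancels. Constant browser delays cancel too, and counterbalancing handles generally easier screen positions. I see no need to adjust for age or handedness when each person is their own comparison.

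What does not cancel is the preceding trial. A distractor at the frequent location follows one in the same place about 43% of the time, which is two thirds of 65%. At a rare location, that happens about 3% of the time. If having just ignored a location makes it 25 ms easier to ignore again, this imbalance produces a 10 ms advantage without any lasting learning.

Would that be enough to mislead us? Assuming response times vary by about 250 ms within a person, and allowing for real differences between people, I expect a group standard error of around 5 ms with eighty participants. Repetition alone could therefore produce a significant result. Removing those repeats is cheap, since it leaves about 118 frequent and 108 rare trials before other exclusions.

I also notice that the target can occupy the frequent location only when the distractor does not. If targets are otherwise placed evenly, that affects about one in seven rare trials. Slowing there may well reflect suppression, but it mixes impaired target selection into a score of reduced distraction. Dropping those trials still leaves about 93. Individual scores will be noisy, but I am fairly confident that an average effect of 20 ms or more would be detected, and the average is what you are asking about.

I would therefore have the script build its means from the trial records, applying your preregistered exclusions and also removing immediate distractor location repeats and trials with the target at the frequent location. It would then calculate rare minus frequent for each participant and test the mean against zero with a one-sample t test, reporting milliseconds and a 95% confidence interval. A clearly positive difference would support adopting your browser version for the practicals.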